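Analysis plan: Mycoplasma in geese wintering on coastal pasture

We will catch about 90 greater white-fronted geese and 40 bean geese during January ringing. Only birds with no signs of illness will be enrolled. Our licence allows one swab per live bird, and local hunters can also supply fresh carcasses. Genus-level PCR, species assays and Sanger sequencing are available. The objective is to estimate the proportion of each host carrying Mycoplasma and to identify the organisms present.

Specimen. The permitted swab will be cloacal, rotated against the lining at 1–2 cm, cooled in PCR-compatible medium and frozen the same day at −20 °C or below. This choice governs the estimate. Healthy wild geese, like domestic ones, carry mycoplasmas in the cloaca, and the customary throat sample could miss around nine in ten detectable carriers.

Primary outcome. We will divide genus 16S PCR positives by birds tested, keeping hosts and sites separate. Negatives with a failed internal amplification control will be retested.

Identification. Positives will be assayed for M. anserisalpingitidis first, followed by M. anseris, M. anatis and M. cloacale. Unassigned samples will remain positive and undergo 16S sequencing. Partial rpoB sequencing will verify selected M. anserisalpingitidis calls.

Site check. Because supporting evidence is sparse, particularly for live birds, carcasses will be swabbed at both cloaca and oropharynx. We will compare the cloaca-only and throat-only positive counts.

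Interpretation. Results will describe DNA detection in this population and season, with no inference about disease or transmission.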